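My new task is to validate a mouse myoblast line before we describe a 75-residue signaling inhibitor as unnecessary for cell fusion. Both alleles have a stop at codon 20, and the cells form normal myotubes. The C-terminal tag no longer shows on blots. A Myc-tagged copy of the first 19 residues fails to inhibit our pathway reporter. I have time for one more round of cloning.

The obvious move is to try another tag, but any tag could disable a peptide that works when bare. I will instead assay the exact untagged allele beside wild type, empty vector and a null lacking every in-frame start. With normalized signals, (null − mutant)/(null − wild type) gives retained activity. Near zero supports loss, while near or above one indicates retention. How often such peptides stay active is unknown, so I must check ours. Calling the inhibitor unnecessary will have to wait until I have tested fusion in null cells.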